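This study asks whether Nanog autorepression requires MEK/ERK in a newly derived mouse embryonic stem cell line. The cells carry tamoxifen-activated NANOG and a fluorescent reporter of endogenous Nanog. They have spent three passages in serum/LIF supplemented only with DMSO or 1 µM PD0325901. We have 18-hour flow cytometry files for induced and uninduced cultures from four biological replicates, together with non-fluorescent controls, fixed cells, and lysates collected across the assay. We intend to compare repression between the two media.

Design rationale. An inhibitor comparison can mislead when the inhibited arm is 2i. Its CHIR99021 allows phosphorylated ERK (pERK) to reappear from about 8 hours after feeding, with or without NANOG activation, and autorepression persists. Our inhibited arm contains only PD0325901 in serum/LIF, which should hold pERK down beyond the 18-hour endpoint. The intended comparison is appropriate and will proceed unchanged.

1. We will gate live single cells consistently, take each sample's median reporter fluorescence, and subtract the median of the non-fluorescent control.

2. We will blot the existing lysates for pERK and total ERK, placing both arms on one membrane. This is the ordinary check that the drug worked. Experience with these inhibitors is mixed across laboratories, so the duration of suppression should be confirmed in any new line.

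3. We will stain the fixed cells to confirm adequate nuclear accumulation of the NANOG fusion in both media. Weak induction gives little autorepression regardless of signalling, as do Nanog-low cells.

4. We will calculate repression as 1 − (induced/uninduced) for each replicate in each medium. PD raises baseline NANOG severalfold, so every induced culture will be compared with its own uninduced partner.

5. We will subtract repression under PD from repression under DMSO within each replicate, then report the individual differences, their mean, and a 95% confidence interval.

6. We will conclude that autorepression requires MEK/ERK if it is clear in DMSO and disappears under PD despite adequate induction. If it survives intact with pERK suppressed throughout, we will conclude that it is independent in this line. A partial reduction will be reported as such, and absent repression in the DMSO arm will make the test uninformative.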